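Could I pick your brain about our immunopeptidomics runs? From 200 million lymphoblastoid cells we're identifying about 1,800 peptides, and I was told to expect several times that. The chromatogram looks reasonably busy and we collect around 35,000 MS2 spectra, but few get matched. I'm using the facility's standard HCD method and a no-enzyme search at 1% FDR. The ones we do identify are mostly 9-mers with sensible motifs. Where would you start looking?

I'd start with the search, because you can test it without using more sample. A no-enzyme search has an enormous candidate space, and HLA peptides often give spectra that conventional scoring undervalues. Your 9-mers and motifs suggest the pulldown is working. Search 8 to 14 residues against reviewed human proteins plus EBV and contaminants, with few variable modifications, and rescore using predicted spectra and retention times. FragPipe's HLA workflow with MSBooster, or MS2Rescore, will do this and often adds substantially. Keep 1% FDR at peptide level, but remove any protein-level filter, along with fixed carbamidomethylation if you didn't alkylate. Check that mass errors are centred, too.

Next I'd examine the acquisition method, which was probably designed for plentiful tryptic peptides. These methods usually exclude singly charged precursors and use short fills, giving many thin spectra. If most injection times hit the maximum, try 100 to 120 ms at 60,000 resolution on an Orbitrap, with NCE around 27 to 30. Include charges 2 and 3, plus 1+ above roughly m/z 700, over a 90-minute gradient. Fewer, better spectra should identify more.

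The third possibility is that much of that busy chromatogram isn't HLA peptides. Look at twenty intense, unmatched spectra and their survey scans. Clean fragment ladders point back to the search, and sparse, noisy spectra to acquisition or low yield. Series spaced by 44 Da indicate PEG or detergent, which calls for more detergent-free washes. Large, highly charged species suggest antibody or beta-2 microglobulin, so crosslink the antibody and elute the C18 with only about 28 to 30% acetonitrile.

If the sample is clean but weak, blot the lysate and flow-through for HLA heavy chain, and add more beads if much remains uncaptured. It's also worth comparing your motifs with the line's HLA type, since a missing allele can reveal a charge or retention bias. Splitting your next eluate between the old and new methods will show what you've gained.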